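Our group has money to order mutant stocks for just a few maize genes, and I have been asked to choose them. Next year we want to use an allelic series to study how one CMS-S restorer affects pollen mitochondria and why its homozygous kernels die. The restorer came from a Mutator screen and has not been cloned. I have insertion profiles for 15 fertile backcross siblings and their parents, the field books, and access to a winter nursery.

All of next year's physiology depends on the right gene being on my order. If I simply intersect the 15 profiles, I may buy stocks for an innocent neighbor. Loss of function at many loci rescues CMS-S pollen, and every backcross selects such mutations, so a fertile sibling need not carry ours. Resequencing cannot find an insertion that was never inherited.

First, I need the size of that risk. With an exception rate e, it is 1 − (1 − e)^15. Evidence on e is thin, but a trial value of 0.05 makes the risk slightly worse than a coin toss.

Second, I will pick the smallest number of absences that gives over 95% binomial retention. That is two, so paternal insertions in at least 13 plants stay. Fewer than 1% of unlinked ones heterozygous only in the father should get through. This is the decision that matters most, since later work cannot validate a gene I have already dropped.

Third, I will verify parentage in the field books. If I add other relatives, a branch that uniformly lacks an insertion counts as one possible event. I will sort by agreement and keep the runners-up even if something scores 15.

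Fourth, I will genotype bigger families this winter and adjust e. Plants confirmed negative by PCR get crossed to CMS-S heterozygotes for our restorer. Sound kernels point to a separate restorer and excuse the mismatch, whereas about half defective kernels put the candidate in doubt.

Fifth, I must separate linked survivors, which can travel together even tens of megabases apart. I will pollinate a carrier with a normal-cytoplasm nonrestorer, find recombinants, and see which insertion accompanies roughly 50% starch-filled pollen.

Finally, I will order independent alleles, preferably in coding exons, since a silent 5′ untranslated region insertion would settle nothing. The mitochondrial work can begin once they restore fertility and fail to complement the seed lethality.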